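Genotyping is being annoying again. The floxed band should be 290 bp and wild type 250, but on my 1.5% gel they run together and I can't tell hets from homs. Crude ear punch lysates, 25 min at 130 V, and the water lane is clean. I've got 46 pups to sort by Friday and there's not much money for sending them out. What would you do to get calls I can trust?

Run the same PCR on a 3% agarose gel, for longer. A 40 bp difference is easy to resolve, but 25 minutes on 1.5% doesn't separate the bands enough.

1. Make 3% agarose in TBE, or fresh TAE if that's what you have. Let the powder soak in cold buffer for ten minutes and heat in short bursts, since it boils over easily. Use a thin comb with wide teeth.

2. Load only about 5 µl, because overloaded bands merge. Include a 50 or 100 bp ladder.

3. Put a known het, wild type and homozygote on each row. If you lack a het, mix wild type and homozygous products. A parent of known genotype is a handy source of control DNA.

4. Run at about 5 V per cm between the electrodes, usually 80 to 100 V, for 60 to 90 minutes. Image it, and run it further if the het isn't a clear doublet.

5. If you use GelRed or a similar dye in the gel, stain afterward instead, since it can distort migration. Ethidium runs out of the bottom of long gels, so staining afterward helps there too.

Try this today with leftover product from a few pups and the controls, then do all 46. Hets may show a third, slower band, which is usually a harmless heteroduplex. Check the calls against what the parents could produce, and repeat any faint or ambiguous samples with lysate diluted 1:5 to 1:10 to reduce inhibitors.

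If the known het still gives only one band, suspect that one allele isn't amplifying well, and recheck the primers and annealing temperature. If the bands are present but too close to call, an 8% nondenaturing polyacrylamide gel in TBE will separate them clearly. Keep the lysates, so that at worst you only pay to send out the last few.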